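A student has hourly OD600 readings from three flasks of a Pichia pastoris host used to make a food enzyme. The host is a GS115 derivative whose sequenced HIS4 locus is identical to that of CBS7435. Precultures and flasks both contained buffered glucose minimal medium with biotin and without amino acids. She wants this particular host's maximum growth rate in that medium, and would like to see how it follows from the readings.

During balanced growth, biomass X increases in proportion to itself, so dX/dt = µX and X = X₀exp(µt). Within the instrument's linear range, blank-corrected OD equals kX. Taking logarithms gives

ln(OD) = ln(kX₀) + µt.

The slope thus reports whichever process limits growth. In descendants of GS115, that can be histidine synthesis. X-33, though marketed as wild type, makes an impaired His4 (C557G), so measuring its maximum requires histidine in the preculture and the culture.

Here, sequencing shows that HIS4 matches the wild-type ancestor. The defective enzyme is absent, no supplement is called for, and the ordinary slope answers her question.

She should therefore subtract the blank, select the interval where ln(OD) rises linearly, and fit each flask by least squares. With y = ln(OD),

µ = Σ(t − mean t)(y − mean y) / Σ(t − mean t)².

She can report the mean and spread of the three slopes under this host's name. The GS115 background carries over 70 other mutations, so a wild-type reference would require Y-11430 (CBS7435), but those mutations are part of the host she set out to measure.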